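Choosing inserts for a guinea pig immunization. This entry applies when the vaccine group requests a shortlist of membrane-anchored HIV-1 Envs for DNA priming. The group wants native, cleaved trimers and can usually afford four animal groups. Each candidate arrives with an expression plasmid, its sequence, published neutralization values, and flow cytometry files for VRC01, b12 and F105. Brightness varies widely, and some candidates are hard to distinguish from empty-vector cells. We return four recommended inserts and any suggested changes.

Do not shortlist from the supplied files alone. VRC01/F105 is useful where VRC01 stains strongly, but the 197 glycan can leave both signals near background on a well-expressed, cleaved Env. Even neutralization at 1 µg/mL or below does not exclude this.

1. Stain every candidate with 2G12 and PGT121. This matters most, because it separates scarce Env from Env with a shielded CD4 binding site. Both are largely indifferent to cleavage, and using two covers isolates that lack one epitope.
2. Run dilution series of PGT151 and PGT145 to detect cleaved trimers, and of F105, b6 and 39F to detect non-neutralizing epitopes. Do not substitute PG9 for PGT145, since it can bind uncleaved Env equally well. VRC01 and b12 describe access only.
3. Subtract mock from every reading, then divide each antibody's value by the expression marker's value. Process known cleaved and uncleaved Envs with the same marker to obtain comparable cutoffs.
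4. Advance strong PGT151 binders with weak non-neutralizing signals, whatever VRC01 shows. Exclude strong non-neutralizing binders, which are open or uncleaved. Hold expressed candidates that bind neither. Absent PGT145 binding is no reason to exclude, as some cleaved Envs lack its epitope.
5. Test advanced and held candidates beside their own cleavage-defective versions. Expression should stay level while non-neutralizing binding increases, showing that those epitopes were concealed. The increase may be only about twofold.
6. Immunoprecipitate plasma membrane Env with a cleavage-independent antibody that recognizes the isolate. Require gp120 with little gp160, alongside an uncleaved control. Shedding induced by soluble CD4 is supportive but cannot give the cleaved fraction.
7. If a confirmed candidate carries the 197 glycan and binds VRC01 poorly, try changing that asparagine to aspartate in the vaccine insert, which can restore binding. Check that quaternary antibodies still bind and 17b stays low, since the trimer must remain closed.
8. Recommend up to four confirmed inserts. Explain that this approach rests on limited clade B evidence, promises no gain in immunogenicity, and does not cover soluble boosts, which need their own testing.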